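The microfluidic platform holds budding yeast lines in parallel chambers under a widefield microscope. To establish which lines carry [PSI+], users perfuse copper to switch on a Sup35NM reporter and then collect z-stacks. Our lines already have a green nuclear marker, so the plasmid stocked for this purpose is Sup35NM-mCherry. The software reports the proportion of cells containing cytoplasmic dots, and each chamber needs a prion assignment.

1. Replace the stocked reporter with Sup35NM-TagRFP-T. This is the decisive step. The mCherry fusion usually appears uniform in [PSI+] cells, probably because proteolysis leaves little intact reporter and plenty of glowing, soluble fragments. Sup35NM-GFP also works when the green channel is free. Earlier negatives based on mCherry alone need retesting.

2. Reserve chambers for a known [PSI+] line and a [psi-][pin-] line carrying the same construct. They show what presence and absence look like on your chip.

3. Perfuse all chambers with 50 µM copper sulfate, only for as long as the positive needs to develop clear dots. Prolonged expression can create new aggregates. If the positive remains uniform, assign no negatives.

4. Compare each chamber's proportion of dotted cells with both references. Tally rings and rods apart, because they point to fresh aggregation in [psi-][PIN+] cells.

5. Verify assignments off the chip. Look for SDS-resistant Sup35 on a semi-denaturing agarose gel or, in lines with a suitable nonsense marker, for loss of suppression after three passages on 4 mM guanidine hydrochloride.

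6. If you doubt a reporter, break both controls with glass beads in non-denaturing buffer, including GFP-fusion versions for comparison. Use strains without the nuclear marker. Add SDS buffer at room temperature, as boiling destroys fluorescence, then run SDS-PAGE and scan the entire gel. Aggregates remain in the wells, so fainter wells and stronger fragment bands than in the GFP positive suggest cleavage is concealing them. A western blot cannot tell you whether fragments glow.

7. Do not try to rescue mCherry with MG132 or by deleting PEP4 or PRB1, since these do not restore dots. The protease is unidentified and the mechanism unproven. This warning rests on overexpressed Sup35NM with C-terminal tags and two-residue linkers, so judge other fusions against their own positive controls.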